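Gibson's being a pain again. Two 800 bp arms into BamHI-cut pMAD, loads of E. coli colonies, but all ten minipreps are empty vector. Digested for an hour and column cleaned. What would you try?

Your background is most likely uncut pMAD. A column doesn't remove it, and even a trace of supercoiled plasmid transforms well enough to swamp an assembly. Reclosure of the single-cut vector comes next, followed by faulty overlaps or tired mix.

To tell them apart, transform equal amounts of cut vector alone and cut vector incubated in Gibson mix without inserts. Many colonies on both plates mean uncut plasmid, while many only after the mix mean reclosure. Meanwhile, I'd do this:

1. Redigest 1 to 2 µg in 50 µl with 20 to 40 units of BamHI-HF for three hours at 37 °C, adding rSAP for the last 30 to 60 minutes to limit reclosure.
2. Gel purify the roughly 9.7 kb linear band on 0.7% agarose. Run it well, with uncut plasmid in a separate lane, and cut under blue light if you can.
3. Check that all three junctions have 25 to 40 bp overlaps, with the outer two matching the cut vector ends. Each arm should be a clean, single PCR band.
4. Assemble 100 ng of vector with about 25 ng of each arm, a threefold molar excess, for an hour at 50 °C. Include the kit's positive control if the mix is old.
5. Transform 2 µl and select on ampicillin at 100 µg/ml, alongside the no-insert control. Expect far fewer colonies this time.
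6. Screen 16 to 24 by colony PCR across the cloning site before miniprepping. Correct clones give a product 1.6 kb larger than empty vector. Blue/white screening won't help, because the insert doesn't interrupt bgaB.

It's also worth screening 48 existing colonies in pools, since you may already have one.

If it still fails, fuse the arms by overlap PCR to make it a two-piece assembly. For stubborn background, cut with BamHI plus EcoRI, redesigning the outer overlaps to match, or amplify the backbone with a high-fidelity polymerase and treat it with DpnI.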